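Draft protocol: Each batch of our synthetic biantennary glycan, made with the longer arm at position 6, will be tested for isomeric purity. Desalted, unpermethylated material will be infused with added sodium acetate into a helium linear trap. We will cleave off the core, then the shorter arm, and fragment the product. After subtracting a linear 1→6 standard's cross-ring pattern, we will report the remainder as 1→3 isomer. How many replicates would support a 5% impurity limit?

Comments: Variable salt carried over from synthesis is little concern, because every batch is desalted and given sodium afresh.

The subtraction matters more. It assumes that a pure sample would match a standard whose ion is prepared differently. Whenever preparation affects a signature, the difference gets booked as contamination, and replicates only make the false figure more precise.

Your route has such an effect, for reasons unknown. A never-branched 1→6 residue loses 60, 90 and 120 Da at about 5:3.5:1, but one that has just shed its 3-arm gives about 4:6:1. Subtraction would attribute roughly 30% of the cross-ring signal to an absent isomer, and pure batches would fail. Even the correct reference has tolerances too wide for your limit, so revise as follows.

1. Drop the subtraction, and test the 5% limit by a validated separation.
2. Verify both patterns on your trap with an authentic standard, since the evidence for them is narrow.
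3. With the 3-arm removed last, accept about 4 : 6±1 : 1±0.5 as 1→6.
4. Require a 90 Da loss at least five times each other loss for 1→3. Suspect a mixture between the accepted range and that threshold.
5. Spend the next run on the reverse order, starting from intact glycan. With the core removed last, a correct batch should shift to about 5:3.5:1.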